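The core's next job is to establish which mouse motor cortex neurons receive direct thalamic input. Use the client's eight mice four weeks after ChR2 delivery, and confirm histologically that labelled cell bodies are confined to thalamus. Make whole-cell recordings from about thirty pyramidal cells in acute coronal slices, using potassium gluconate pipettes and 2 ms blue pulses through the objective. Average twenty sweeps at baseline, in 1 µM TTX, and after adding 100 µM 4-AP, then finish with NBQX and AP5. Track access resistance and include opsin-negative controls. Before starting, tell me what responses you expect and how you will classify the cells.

I expect many cells within the labelled axon fields, probably most in layers 2/3 and upper 5, to show inward currents a few milliseconds after the flash, sometimes followed by later network activity. TTX should abolish these responses. Adding 4-AP should let ChR2 depolarize terminals enough to restore release without spikes, so direct responses should return, often later and with altered amplitude, while relayed ones stay absent. NBQX and AP5 should remove what remains.

My main worry would be opsin in cortical neurons, since retrogradely labelled corticothalamic cells could provide local input that passes the same test. The histology already addresses that, and a photocurrent in the recorded cell would betray itself by starting almost instantly and surviving the blockers. Coronal slicing severs the thalamic axons, but their terminals remain excitable, and four weeks should give adequate expression. Feedforward inhibition disappears in TTX, while the opsin-negative controls cover light artefacts.

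Potassium gluconate gives imperfect control of distal dendrites, so I could miss weak inputs onto apical tufts. Rescue by 4-AP may also be incomplete. Both limit what a negative means without undermining a positive, and tracking access resistance will expose responses lost to a deteriorating recording. Thirty cells from eight mice can establish direct input, though they will give only rough proportions by layer.

I will go ahead as specified. I will call a cell directly innervated when its averaged, time-locked response clearly exceeds baseline noise, disappears in TTX, returns in 4-AP and is abolished by the glutamate blockers. Cells that respond initially but show no rescue will be responsive without demonstrated direct input, and those silent throughout will have no detected input. Recordings that lose access or end before the sequence is complete will remain unclassified.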